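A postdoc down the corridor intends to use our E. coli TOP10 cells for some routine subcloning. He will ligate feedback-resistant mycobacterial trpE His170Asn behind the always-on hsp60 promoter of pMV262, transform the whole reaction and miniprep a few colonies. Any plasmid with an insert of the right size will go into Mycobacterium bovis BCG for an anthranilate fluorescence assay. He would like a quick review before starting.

He should hold back most of the ligation and test a small portion beside matched wild-type trpE and vector-only ligations, all in one batch of TOP10.

In another E. coli strain, DH5α, this His170Asn construct consistently fails to clone although its wild-type counterpart clones. That result may or may not carry over to TOP10. If it does, his plan would consume the entire reaction and leave him unable to distinguish a host problem from a bad ligation.

He should compare colony counts across the three plates, check insert orientation, and sequence both promoter and gene. A band of the expected size does not demonstrate an intact construct.

Intact His170Asn clones mean he can carry on with TOP10. Failure of the wild type as well calls for troubleshooting the cells and ligation. If only the wild type is correct, he should desalt the reserved reaction and electroporate it straight into BCG, where this construct does yield correct clones. He should then confirm those by vector-insert junction PCR, digestion and sequencing, and proceed to his assay.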